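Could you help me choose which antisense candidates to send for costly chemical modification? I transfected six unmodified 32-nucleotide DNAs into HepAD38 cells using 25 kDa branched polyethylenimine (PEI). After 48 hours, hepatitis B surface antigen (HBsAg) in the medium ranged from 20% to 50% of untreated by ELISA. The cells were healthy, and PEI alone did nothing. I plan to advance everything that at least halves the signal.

Hold the order, because a useless sequence could pass that cutoff. Short DNA complexed with branched PEI can roughly halve secreted HBsAg without targeting anything or harming cells. PEI alone misses this effect.

Rerun the candidates beside a non-targeting, unmodified, single-stranded 32-mer at the same dose and PEI-to-DNA mass ratio. Score each as 1 − T/C, where T is its HBsAg signal and C is the control's. Candidates near 50% of untreated may score zero. Evidence across cell lines is thin, so measure C yourself. Advance sequences that beat it and also work with another carrier.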